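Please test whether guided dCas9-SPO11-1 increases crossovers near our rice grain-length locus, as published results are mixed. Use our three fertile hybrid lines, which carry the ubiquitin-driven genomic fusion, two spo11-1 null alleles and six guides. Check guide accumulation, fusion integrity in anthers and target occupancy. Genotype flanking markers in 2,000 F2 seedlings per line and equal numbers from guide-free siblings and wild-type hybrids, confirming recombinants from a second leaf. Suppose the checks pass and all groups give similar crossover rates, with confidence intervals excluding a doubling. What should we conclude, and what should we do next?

My first worry with a flat result would be a dead fusion, but rice lacking SPO11-1 should be essentially sterile, so fertility in the null background tells me the protein supports meiotic breaks. Three lines make an unlucky insertion improbable, and the wild-type hybrids show that the fusion has not noticeably shifted the local baseline. With 4,000 gametes represented per line and intervals excluding a doubling, more seedlings would only help me chase a small effect.

What I doubt is the step from bound protein to crossover. Tethering Spo11 is an idea from budding yeast, where the protein pairs with itself and a large share of breaks become crossovers. Rice SPO11-1 needs SPO11-2 and MTOPVIB, and my fusion could assemble with them at ordinary sites, restoring fertility, while sitting idle at the guides. Rice also turns only a small fraction of its hundreds of breaks into crossovers, so I could be cutting the target well and having nearly all the extra breaks repaired without exchange. Flanking markers would look the same either way.

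My checks cannot separate these possibilities. Anthers are mostly somatic tissue, where the ubiquitin promoter is also active, so even the occupancy signal need not come from meiocytes. I lean slightly towards repair being the bottleneck, but not enough to build new lines on that guess.

I would conclude that this construct does not double crossovers across this interval in these hybrids, leaving open whether it directs breaks there. Next I would run DMC1 chromatin immunoprecipitation on early prophase anthers from the existing lines and their guide-free siblings, comparing signal around the guides and using a natural hotspot to show that the assay works. Because DMC1 marks meiotic break ends, somatic binding should not mislead me. Extra signal would send me towards altering repair, while none would point to recruitment or activation of the complex in meiocytes.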